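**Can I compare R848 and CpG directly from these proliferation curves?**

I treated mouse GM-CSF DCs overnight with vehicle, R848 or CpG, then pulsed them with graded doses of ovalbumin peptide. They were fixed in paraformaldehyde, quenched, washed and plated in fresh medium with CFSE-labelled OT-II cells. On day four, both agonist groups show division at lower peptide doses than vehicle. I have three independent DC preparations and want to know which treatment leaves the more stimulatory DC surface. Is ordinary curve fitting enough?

**Best answer**

Fit a peptide dose-response curve for each treatment within each DC preparation, and compare the doses giving half-maximal proliferation. Ordinary fitting suits this design.

There would be more to do if living GM-CSF DCs and agonist remained with the T cells. Such DCs produce nitric oxide and prostaglandin E2, which suppress division, and relieving that takes NO synthase and cyclooxygenase inhibitors together. Yours were fixed and washed before the T cells arrived. They cannot sustain production of either mediator, and the overnight medium is gone, so you have no reason to add those drugs.

Gate on live CD4 singlets and set the undivided peak using unstimulated cells. Plot percent divided against log peptide concentration, then fit a four-parameter logistic curve, checking that your doses cover both plateaus. For each preparation, divide the vehicle EC50 by the agonist EC50. A larger ratio means a greater gain in sensitivity. Compare log EC50 values paired by preparation, and show the maximum responses too. Describe the outcome as the stimulatory capacity of the DC surface at fixation.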